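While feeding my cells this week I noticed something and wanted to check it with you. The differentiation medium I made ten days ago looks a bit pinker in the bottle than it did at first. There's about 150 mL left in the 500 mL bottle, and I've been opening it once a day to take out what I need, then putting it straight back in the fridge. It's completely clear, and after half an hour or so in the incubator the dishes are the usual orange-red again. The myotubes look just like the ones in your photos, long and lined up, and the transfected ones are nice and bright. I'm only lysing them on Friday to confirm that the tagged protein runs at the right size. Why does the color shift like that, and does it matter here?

The color shift is normal, and it doesn't matter here. Keep using the bottle and lyse on Friday as planned.

The medium is buffered by bicarbonate, which needs CO2 to hold its pH. Each time you open the bottle some CO2 escapes, and with only 150 mL left there is plenty of air space for more to leave the liquid. The pH rises and the phenol red turns pinker. In the incubator, CO2 dissolves back in, which is why your dishes return to orange-red. That recovery, the clear medium and your healthy myotubes all say things are fine.

For future batches, two optional habits reduce the shift:

- Divide the medium into well-filled 50 mL tubes, so there is less air space and each is opened only a few times.
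- For pH-sensitive work such as live imaging, put the day's portion in the incubator in a vented flask for 30 to 60 minutes first.

On Friday, lyse an untransfected dish too if you have one, since it makes nonspecific bands easy to spot, and remember to add the tag to the expected size (about 27 kDa for GFP).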